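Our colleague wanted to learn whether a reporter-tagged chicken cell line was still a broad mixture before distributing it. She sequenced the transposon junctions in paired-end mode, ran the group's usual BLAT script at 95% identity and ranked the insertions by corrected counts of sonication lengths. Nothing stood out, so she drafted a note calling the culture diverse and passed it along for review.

The conclusion is premature. An insertion's reads share one flank, so a local mismatch with the chicken reference can push nearly all below 95%, erasing even a dominant clone. Remap with BWA-MEM without that cutoff, filtering on mapping quality, three exact genomic bases at the junction and 60 aligned bases. Large clones also run out of distinct lengths, which correction does not fully repair, so use each site's share of unique molecular identifiers or, failing that, reads. Evidence across cell lines is thin, so confirm that the settings recover clones of known copy number.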